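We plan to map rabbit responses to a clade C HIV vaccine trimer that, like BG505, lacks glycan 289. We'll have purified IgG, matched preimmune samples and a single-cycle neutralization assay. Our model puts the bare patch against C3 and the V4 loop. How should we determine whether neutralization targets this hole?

**Best answer:** Nonspecific serum inhibition is the familiar concern, but purified IgG and preimmune controls cover that.

The difficulty is that your target touches another candidate. When two interactions use common material, disrupting either may disrupt both. Bacterial geneticists meet this when one small-RNA mutation breaks pairing at two messenger sites. Filling your hole could similarly silence C3/V4 antibodies and make the hole look dominant.

In BG505, the 289 knock-in P291S does block C3/V4 antibodies, so escape doesn't prove hole specificity. For your strain, that is a suspicion to test. Run the knock-in beside separate changes elsewhere in the hole and on adjoining C3, V4 and V5 surfaces, choosing positions from your own model. Include a broadly neutralizing control, and flag activity below half of parent. Hole responses should largely tolerate the neighbouring changes. If only the 289 knock-in escapes, leave the epitope unresolved until you have a Fab footprint.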